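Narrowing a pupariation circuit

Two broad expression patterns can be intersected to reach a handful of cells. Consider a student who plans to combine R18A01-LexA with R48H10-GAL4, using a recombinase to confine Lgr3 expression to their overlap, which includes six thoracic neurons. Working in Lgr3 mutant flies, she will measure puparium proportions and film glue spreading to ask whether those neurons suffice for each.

This intersection restores shape but not spreading, which tempts one to invoke additional neurons. However, R18A01-LexA, built from Lgr3's own enhancer, impairs spreading even in otherwise normal larvae, whose shape remains correct.

Compare each driver alone with driver-free siblings, trait by trait, to expose the interference. To avoid it, exclude R18A01 and rescue with R48H10-GAL4, which restores both traits fully. Because it also labels other cells, attribution to the six neurons rests partly on overlap. Base the behavioral conclusion on that rescue, and infer no missing neurons from the intersection.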